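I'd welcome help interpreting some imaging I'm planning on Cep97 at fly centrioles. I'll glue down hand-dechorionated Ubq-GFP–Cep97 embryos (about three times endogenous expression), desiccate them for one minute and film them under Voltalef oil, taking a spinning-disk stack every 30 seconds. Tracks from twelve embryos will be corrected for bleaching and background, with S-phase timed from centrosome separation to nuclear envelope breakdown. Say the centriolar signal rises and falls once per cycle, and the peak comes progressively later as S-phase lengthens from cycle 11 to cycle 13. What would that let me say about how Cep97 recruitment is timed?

You could say that Cep97 recruitment oscillates in step with the nuclear cycle, with timing that stretches as S-phase lengthens. That argues against a fixed delay after centrosome separation and fits entrainment by the Cdk–cyclin oscillator, although showing control would take a perturbation such as altered cyclin dosage.

Threefold overexpression could affect the amplitude, but the same transgene is present throughout, and the protein pool should change little across these brief cycles, so it is an unlikely source of a progressive delay. Thirty-second sampling is also ample for S-phases lasting roughly 5 to 15 minutes. Plot peak time against S-phase length for each embryo to see whether the scaling is proportional.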